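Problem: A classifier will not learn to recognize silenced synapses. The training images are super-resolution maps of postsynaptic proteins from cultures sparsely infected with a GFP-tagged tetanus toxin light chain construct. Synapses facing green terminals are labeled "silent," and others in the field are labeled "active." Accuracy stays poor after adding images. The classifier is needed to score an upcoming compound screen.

**Possible cause:** Many "active" examples may be silent. Toxin can cleave VAMP2 below GFP's detection limit, so discarding dim terminals won't clean the labels.

**Fix:** Sparsely infect same-day sister cultures with toxin or reporter-only virus. Retrain using only synapses facing green terminals on GFP-free dendrites, labeled by virus. Test on held-out preparations and compare network activity, since the classifier could learn culture-wide differences.

**Check:** This cause rests on limited evidence. Stain for bassoon and uncleaved VAMP2, and see whether unlabeled terminals lack VAMP2 more often than toxin-free terminals do.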